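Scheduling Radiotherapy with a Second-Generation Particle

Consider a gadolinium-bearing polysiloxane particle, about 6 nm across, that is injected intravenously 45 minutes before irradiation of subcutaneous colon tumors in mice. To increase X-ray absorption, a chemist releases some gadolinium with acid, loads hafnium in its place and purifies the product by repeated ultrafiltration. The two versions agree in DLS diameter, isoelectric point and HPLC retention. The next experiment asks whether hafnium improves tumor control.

Most investigators would first irradiate both groups at 45 minutes. This risks treating while the derivative still circulates, amplifying the dose to healthy tissue. Processing can strip out the smallest particles, and renal filtration falls steeply around 6–8 nm. DLS, weighted by the sixth power of diameter, can overlook a 1–2 nm shift that delays clearance by many hours. Matching charge and retention cannot exclude it either.

Begin by sizing both particles side by side using Taylor dispersion with ICP-MS detection. Fit a sum of Gaussians to distinguish particles from fragments. For each component, calculate D = r²t/(24σ²) from capillary radius r, mean elution time t and temporal variance σ². The diameter is kT/(3πηD), where kT is thermal energy and η is viscosity.

The decisive step is a new time course, even if the diameters agree. Give each particle at the treatment dose to tumor-bearing mice. Sample at least three animals per particle at each of 45 minutes, 1, 4 and 24 hours, and 7 days. Quantify both metals in blood, tumor, kidney, liver, spleen and tissues within the field.

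Assign each particle an interval at which tumor content remains high while blood and neighboring tissue levels have fallen. The tumor peak is a poor guide, because two particles can peak together and leave the blood at very different rates. Add sampling times if clearance falls between existing ones.

Next, compare tissue hafnium-to-gadolinium ratios with the injected ratio. Agreement supports stability without proving it. If liver uptake has increased, examine liver enzymes and histology.

Finally, if the intervals differ, include matched-interval groups before attributing any benefit to hafnium, since timing and exposure have changed too.

Evidence for this effect is narrow, and the size explanation remains a hypothesis, so measure your own interval. The argument excludes intratumoral injection and may matter less far from the renal threshold.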